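An anion-exchange column is supposed to show whether an enzyme has lengthened a chain. Now, some enzymes add a neutral sugar, which brings the peak forward, and then a charged unit, which holds it back. Several rounds later, the peak has hardly moved, and you call a working enzyme dead.

Or take a mass spectrometer looking at beer from infected barley. A marker of infection weighs precisely what a familiar plant compound weighs, because it has the same atoms differently arranged. You need its fragments to tell. In both cases, different molecules return one number, and we supply the name we expected.

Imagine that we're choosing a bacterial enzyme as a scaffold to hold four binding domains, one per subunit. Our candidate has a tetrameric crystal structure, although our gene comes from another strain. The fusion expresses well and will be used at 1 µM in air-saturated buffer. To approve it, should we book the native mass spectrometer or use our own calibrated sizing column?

Ask which number could have two explanations. On the column, more subunits bring the peak forward, while compact packing or dissociation holds it back, much like those opposing additions. We might approve a six-armed scaffold and credit its binding to four arms. And notice that the beer comparison has a limit: our candidates differ in mass, so weighing them does help.

Book the spectrometer. A hexamer can elute at the mass of the crystal's tetramer, and a single cysteine difference between strains can change which forms. Look for that difference in the sequence, and compare reducing and nonreducing gels. Measure the fusion in volatile buffer at 0.2, 1 and 10 µM, adding a DTT comparison if chains are linked. Then confirm by light scattering in the working buffer.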